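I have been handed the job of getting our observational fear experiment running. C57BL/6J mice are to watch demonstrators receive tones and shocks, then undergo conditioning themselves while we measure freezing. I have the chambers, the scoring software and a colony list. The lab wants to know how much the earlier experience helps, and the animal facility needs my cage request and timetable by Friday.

My first thought was to request one cage per observer. A mouse deprived of company might watch more closely, and nobody would be there to calm it afterward. But in this strain, isolation from just 24 hours before observation reduces later freezing, mostly during the animal's own conditioning. Grouped observers may freeze about twice as much as naive mice, and I could lose some of that margin through my cage request alone.

So I will ask for stable groups of about four, established two to four weeks ahead and kept apart from demonstrators. Any adults will need compatible same-sex companions. The clean-cage transfer 24 hours before we start will move everyone together.

Each observer first needs five minutes in the chamber with one unsignaled shock of 0.5 mA for two seconds. Next it watches two demonstrators get ten pairings at 120-second intervals, each shock ending a 30-second tone. I must park the waiting cage outside the room, since calls alone can support learning.

The overnight instruction needs underlining: observers go home to their cagemates. I do not know whether isolation does its damage before or between sessions, so I will avoid both. After the second day's observation, each mouse spends about 15 minutes alone in a clean cage, then gets five tones and five pairings.

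My score will be 100 times immobile seconds over scored seconds, with windows of 30 seconds for tones and 28 before shocks. Trials 1–6 precede any paired shock and reflect social learning, while trials 7–10 reflect direct acquisition. I need tone-only and unpaired demonstrator conditions with identical observer housing and priming, plus a pilot to avoid ceiling freezing.

I should remember that the housing advice has little evidence behind it, all from young mice in mixed cages. If we want isolation's cost in our colony, I will cross housing with observation and test the interaction.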